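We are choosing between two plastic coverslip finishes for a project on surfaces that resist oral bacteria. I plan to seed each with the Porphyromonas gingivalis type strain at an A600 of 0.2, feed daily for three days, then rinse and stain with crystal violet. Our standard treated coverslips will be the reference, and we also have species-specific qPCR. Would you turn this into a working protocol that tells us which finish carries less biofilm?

A quick run could credit a finish with resisting biofilm when the inoculum was responsible for the bare surface. Heavy seeding can weaken or abolish P. gingivalis biofilm formation on treated plastic, whereas an A600 of 0.01 establishes well despite feeding. Make 0.01 your default, and get the reference working before ranking anything.

1. Pre-reduce brain heart infusion containing hemin and menadione for at least 48 hours.
2. Grow the strain anaerobically for 48 hours, wash it once in PBS, and resuspend it in that medium.
3. Calculate stock volume as target A600 × final volume ÷ stock A600. For 30 mL at 0.01 from a stock at 0.6, combine 0.5 mL with 29.5 mL of medium.
4. Seed the coverslips. Include medium-only blanks of each finish, since plastics can bind dye differently.
5. Incubate anaerobically for 72 hours, exchanging about three-quarters of the medium every day.
6. Rinse once, gently, in PBS. Stain with crystal violet and subtract the matching blank.
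7. Cross-check parallel coverslips by qPCR, bearing in mind that dead cells and extracellular DNA contribute to the count.

The advice to seed lightly rests on one laboratory's observation, and neither the size nor the cause of the effect is known. Use your first run to compare 0.003, 0.01, 0.03, 0.1 and 0.3 across three independent cultures. Do this on the reference and both finishes, because the best density may depend on the surface. Then compare finishes at a shared density that gives strong retained staining on the reference.

If reference coverslips come out bare from turbid wells, lower the inoculum before you consider raising it. If they come out bare from clear wells, check culture viability and anaerobic conditions. Repeat the density series whenever the strain, medium, surface or growth period changes.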